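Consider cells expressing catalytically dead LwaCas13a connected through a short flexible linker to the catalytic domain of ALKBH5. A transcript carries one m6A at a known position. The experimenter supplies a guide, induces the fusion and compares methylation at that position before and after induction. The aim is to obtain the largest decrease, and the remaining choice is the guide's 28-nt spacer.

Methylation falls only if the bound editor can reach the base. Reach belongs to the construct, so other editors' offsets cannot supply it. ALKBH5's single-strand preference suggests binding alongside, yet this fusion acts on guide-covered adenosines, by an unknown mechanism, and can fail 3 nt away.

Put the adenosine at 0. A window from s to s + 27 covers it when −27 ≤ s ≤ 0. Default to s = −14, check uniqueness and take the reverse complement. Evidence for the boundary is thin, so compare two or three covering windows with a flanking control.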